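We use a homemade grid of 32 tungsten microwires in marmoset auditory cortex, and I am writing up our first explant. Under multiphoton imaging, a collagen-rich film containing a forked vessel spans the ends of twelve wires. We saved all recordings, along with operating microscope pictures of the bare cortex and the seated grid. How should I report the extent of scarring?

Hold off on calling it scar. Microwires can carry native pia out with them, and its collagen would inflate your count.

Draw the vessel as seen facing the tips, reverse it left to right, and compare it with the bare cortex under the grid's footprint. Agreement indicates pia, without ruling out accompanying scar. Since the check is barely validated, make sure offset and rotated placements agree less well.

Next, inspect those twelve channels. Large spikes persisting late suggest the wires penetrated and the pia moved afterwards. Quiet channels leave penetration uncertain. Report matched tissue separately from fibrosis.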